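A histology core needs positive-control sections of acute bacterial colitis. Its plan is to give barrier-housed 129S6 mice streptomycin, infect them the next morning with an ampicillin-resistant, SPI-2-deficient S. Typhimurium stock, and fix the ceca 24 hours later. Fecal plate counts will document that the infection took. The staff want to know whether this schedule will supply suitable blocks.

The telling detail is a SPI-2 mutant paired with a one-day endpoint. Plate counts reflect growth in the lumen, whereas early colitis requires SPI-1 expression and tissue invasion. Streptomycin and ampicillin both make room for growth, but spare different communities, and inflammation depends on which remains. High counts after streptomycin can therefore accompany nearly normal tissue. Ampicillin yields early colitis more dependably, although the trigger is unknown. It follows that the core should substitute one 20 mg ampicillin gavage, 24 hours before infection. Because few colonies have been examined, check pilot sections before preparing the full batch.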